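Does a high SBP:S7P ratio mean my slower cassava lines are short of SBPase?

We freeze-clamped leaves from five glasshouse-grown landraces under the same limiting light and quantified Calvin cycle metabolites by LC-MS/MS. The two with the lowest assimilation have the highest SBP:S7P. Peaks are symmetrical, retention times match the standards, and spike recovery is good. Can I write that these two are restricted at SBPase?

Your ratios can't support that yet. Cassava can contain SBP signal that takes no part in photosynthesis, enough to roughly double the ratio. Whether it is a separate pool or an indistinguishable compound is unresolved, but both would pass your quality checks. Your landraces might differ only in that extra signal.

Run a ¹³CO₂ time course on all five, using humidified air, ambient CO₂ concentration and their growth light and temperature. Clamp unshaded leaves from ten seconds to sixty minutes, with unlabelled controls. After correcting the isotopologues for natural abundance, look for SBP that stays unlabelled once S7P and the other intermediates are heavily labelled.

If you find it, read each compound's unlabelled fraction, m₀, at the plateau and calculate:

Corrected ratio = [SBP × (1 − m₀ of SBP)]/[S7P × (1 − m₀ of S7P)].

Use each landrace's own fractions. Publish the raw ratio too, because the correction presumes that only the active pool labels and that it turns over fully. If labelling is impossible, base the paper on differences that persist with SBP removed. In either case, demonstrating restriction requires changing SBPase activity and measuring assimilation.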